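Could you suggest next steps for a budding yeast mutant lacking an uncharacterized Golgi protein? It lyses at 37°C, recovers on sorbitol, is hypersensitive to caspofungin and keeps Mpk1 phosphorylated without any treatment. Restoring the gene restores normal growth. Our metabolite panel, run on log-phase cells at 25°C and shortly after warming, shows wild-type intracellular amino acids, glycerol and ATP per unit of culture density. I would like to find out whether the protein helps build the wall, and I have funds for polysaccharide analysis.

Go ahead with the wall analysis. Your phenotypes can mislead when a mutant accumulates glycerol, because the resulting turgor strains even a reinforced wall. Your panel shows normal intracellular glycerol both before and after warming, however, so a wall defect is the sensible working explanation, and there is no reason to build strains blocked in glycerol synthesis. Compare glucan, mannan and chitin in the mutant, parent and complemented strain, all harvested at the same growth stage. Given the protein's Golgi location, examine the glycosylation of wall proteins as well.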